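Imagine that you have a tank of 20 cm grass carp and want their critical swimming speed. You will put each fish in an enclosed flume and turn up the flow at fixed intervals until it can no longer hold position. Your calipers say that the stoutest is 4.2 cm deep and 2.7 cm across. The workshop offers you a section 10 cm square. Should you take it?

Work out how much of it the fish fills. Depth times width times π/4 gives 8.9 cm², roughly 9%. Convention accepts anything under 10%, and the tail fits. Nevertheless, expect speeds nearly a quarter below those in a roomy section, probably because confinement alters both flow and stroke. The textbook correction leaves most of that gap.

So divide body area by 0.02, take the square root, and round up to 22 cm. If you must economise, stay below 5%, here 14 cm. That fallback is unverified, so compare it with the wider section using similar fish.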